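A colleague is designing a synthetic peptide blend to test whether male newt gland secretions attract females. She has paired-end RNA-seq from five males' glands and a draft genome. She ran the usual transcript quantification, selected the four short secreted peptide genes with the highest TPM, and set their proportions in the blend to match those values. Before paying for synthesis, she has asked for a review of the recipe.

RNA-seq fragments come from untranslated regions (UTRs) as well as coding sequence (CDS). In some short peptide genes, a long 3′ UTR supplies most of the reads while the CDS is thinly covered. This recipe could therefore feature a peptide the males barely make and omit a major one.

She should rerank before ordering. After splice-aware genome alignment and a check of CDS boundaries, she should divide the aligned bases within each CDS by its length, counting overlapping mates once and sharing multimappers fractionally. She can then scale these depths to total one million across all coding genes in each male, and average the five.

Next she should inspect coverage for the old and new leaders, confirming reads over each mature peptide. Wherever UTR reads earned a gene its place, the CDS ranking should choose the ingredient.

This correction is reasoned but unbenchmarked, and it misses differences in translation, processing and stability. The proportions remain provisional until checked against real secretion by quantitative mass spectrometry.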